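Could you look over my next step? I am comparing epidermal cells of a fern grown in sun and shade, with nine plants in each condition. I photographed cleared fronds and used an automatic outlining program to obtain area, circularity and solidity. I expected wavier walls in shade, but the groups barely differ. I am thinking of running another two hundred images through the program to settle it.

Hold off, because more images would preserve any selection bias. Your program may drop the biggest, waviest cells, erasing a shade response. The limited evidence comes from Arabidopsis, so test this on your ferns.

Code the existing photographs, rule a diagonal across each, and hand-outline all complete, focused cells along it. Within that sample, check whether the program missed the wavier cells. Calculate the shade effect from plant means for both methods, and trust your outlines if detection depends on shape or the effects differ. Conclude "no change" only if their confidence interval rules out a meaningful difference.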